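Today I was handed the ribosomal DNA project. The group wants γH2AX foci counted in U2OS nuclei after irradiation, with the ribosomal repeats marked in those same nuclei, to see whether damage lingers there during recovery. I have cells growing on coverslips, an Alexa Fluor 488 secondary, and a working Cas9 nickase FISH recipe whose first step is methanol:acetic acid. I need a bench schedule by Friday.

If I simply follow the recipe and stain afterward, the acid will extract histones first. I could lose most foci at early times and nearly all the sparse late ones, which would resemble complete repair. Antibody staining that is already finished withstands acid, so it has to come first.

On day one, I will fix in prechilled 100% methanol for 5 minutes at −20°C, wash in PBS, block in 1% BSA and leave the primary on overnight at 4°C. On day two, the secondary gets one hour at room temperature. Only then will I use fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, followed by three PBS washes and FISH at 37°C. I need no formaldehyde, and it would probably hinder Cas9 anyway.

Focus numbers should carry over, so I will begin with about 50 cells per condition per replicate. Contrast and overlap scores may decline, so my thresholds must come from fully processed slides.

Not every lab finds this works. I will compare methanol-only counts with counts after acid and after FISH.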